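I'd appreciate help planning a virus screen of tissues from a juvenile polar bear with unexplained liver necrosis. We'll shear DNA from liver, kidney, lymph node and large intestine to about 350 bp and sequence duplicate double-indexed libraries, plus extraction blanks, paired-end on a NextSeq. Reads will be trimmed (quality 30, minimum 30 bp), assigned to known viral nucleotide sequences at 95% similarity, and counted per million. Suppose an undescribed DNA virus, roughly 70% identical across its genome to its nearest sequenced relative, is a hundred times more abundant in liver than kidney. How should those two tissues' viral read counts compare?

Your counts respond to reads that closely resemble a database entry, so abundance only matters once a read passes that filter. At 70% identity, a 150-base read carries about 45 mismatches, while your threshold allows seven. Essentially none will pass. Even for a 30-base read, the chance is only roughly three in ten thousand if differences are evenly scattered. Conserved stretches could rescue a few reads, mostly from liver, but even conserved genes usually accumulate too many synonymous changes to reach 95%.

Meanwhile, host repeats, endogenous retroviral sequences and reagent DNA can generate viral assignments in both tissues. Blanks will reveal the reagent contribution but not the host's. This background could easily outweigh the few true hits, giving much the same picture as a bear without the virus.

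I would therefore expect both tissues to show zero or near-background counts for this virus, with perhaps a few extra liver hits to a relative, and no dependable hundredfold difference. Subtract polar bear reads, assemble the remainder, and search contigs and unassembled reads against viral proteins with DIAMOND or BLASTx. Then map all libraries back to the recovered genome. That should reveal roughly a hundredfold liver excess per million reads, provided kidney yields enough to count, and qPCR can confirm it.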